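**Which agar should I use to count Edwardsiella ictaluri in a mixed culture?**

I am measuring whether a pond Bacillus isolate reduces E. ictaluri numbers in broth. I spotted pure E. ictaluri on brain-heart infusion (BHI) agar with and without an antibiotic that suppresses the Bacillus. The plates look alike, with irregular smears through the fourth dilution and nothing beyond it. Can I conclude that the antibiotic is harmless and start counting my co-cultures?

**Best answer:** Not yet, because your plates may match by sharing the same fault. E. ictaluri can grow only in patches on ordinary BHI agar. The probable explanation is that dense cells remove peroxide together while sparse ones never form colonies.

Remake both agars with **100 U/mL bovine liver catalase**, which restores countable colonies. For each litre, weigh out 100,000 divided by the activity in U/mg, in milligrams. Dissolve it just before use, filter-sterilize it, and add it after cooling the agar to 45–50 °C. Keep the poured plates in a dark refrigerator.

Repeat your pure-culture series on both, adding a plain plate because this fix has only been observed in one strain. Incubate at 30 °C and check overnight and at 48 hours. You want stable counts of separate colonies that drop roughly tenfold per dilution.

Accept the antibiotic if recovery matches that on antibiotic-free catalase agar. Then count controls and co-cultures, at least three of each, on a single batch containing both the antibiotic and catalase.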